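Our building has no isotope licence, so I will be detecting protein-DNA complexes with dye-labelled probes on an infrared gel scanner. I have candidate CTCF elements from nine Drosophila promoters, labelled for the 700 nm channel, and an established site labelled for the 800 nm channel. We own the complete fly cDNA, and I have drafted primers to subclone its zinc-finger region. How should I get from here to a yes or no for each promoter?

Redesign those primers to take the entire open reading frame. This matters more than any scanner setting, because the isolated eleven fingers can leave a real site unshifted even though complete CTCF binds it. Your reference channel would not warn you, since the fragment may bind the established site perfectly well. Whether it lacks helpful residues or simply folds less well is unsettled.

1. Express full-length CTCF fused to GST in E. coli, which yields enough active material for gel shifts. Check its integrity by SDS-PAGE, bearing in mind a calculated mass near 120 kDa. If it breaks down, try cooler induction before considering truncation.

2. Use probes of 150–250 bp, and begin with 0.2 µg of fusion per reaction.

3. Bind for 15 minutes at room temperature in PBS, pH 7.4, containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Shield the dyes from light.

4. Resolve the complexes on 3.5% native polyacrylamide in TAE for three hours at 12 V/cm and 4°C, then scan.

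5. Alongside your established site, run an unrelated probe and a reaction with GST alone.

6. Give a promoter fragment a "no" only when it remains free across a full-length titration that shifts the reference.

7. If you also want the short construct, which can separate single from double occupancy at neighbouring motifs, match the proteins by molarity. Picomoles equal nanograms divided by mass in kDa. With clean controls, a fragment shifted only by the complete protein gets a "yes". Mutate its motif if you doubt the specificity.

Each "yes" means that the DNA can be bound. Finding out whether CTCF occupies that promoter in flies takes a separate experiment, such as chromatin immunoprecipitation.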